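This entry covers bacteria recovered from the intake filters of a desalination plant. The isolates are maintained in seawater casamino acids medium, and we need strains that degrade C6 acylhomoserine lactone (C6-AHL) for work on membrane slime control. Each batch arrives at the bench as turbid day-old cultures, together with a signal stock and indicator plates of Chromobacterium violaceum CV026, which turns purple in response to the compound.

The tempting shortcut is to spike those cultures and look for lost color. It can make the entire batch appear positive, because seawater casamino acids and R2A media can suppress the response even when uninoculated.

1. Pellet 0.5 mL of culture, discard all liquid, and rinse with phosphate-buffered saline (PBS). Removing the medium matters most. Buffering it may not suffice, since the mechanism is unknown.
2. Suspend the cells in 0.5 mL of PBS containing 10 μM C6-AHL, so they act in a liquid that keeps the signal detectable.
3. Prepare cell-free PBS with and without signal to define full color and background.
4. Shake everything overnight at 30°C and 150 rpm, so controls age with samples.
5. Confirm a pH under 7.5 to guard against alkaline inactivation.
6. Put equal volumes of supernatant into indicator wells for 24 hours at 30°C. Score only if the incubated signal control turns clearly purple, since otherwise blanks are uninterpretable.

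Confirm hits by mass spectrometry. PBS may stress salt-dependent strains, but validate any saltier buffer without cells first.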